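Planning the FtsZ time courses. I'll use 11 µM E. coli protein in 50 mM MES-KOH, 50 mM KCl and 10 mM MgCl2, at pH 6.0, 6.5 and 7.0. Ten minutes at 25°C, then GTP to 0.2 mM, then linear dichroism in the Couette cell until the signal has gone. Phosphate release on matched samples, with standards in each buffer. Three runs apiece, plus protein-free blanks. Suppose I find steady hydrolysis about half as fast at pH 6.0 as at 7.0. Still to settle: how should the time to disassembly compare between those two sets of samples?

Titrating MES with KOH means that potassium varies along with pH. Taking a pKa near 6.1, the buffer adds roughly 22 mM K⁺ at pH 6.0 and 44 mM at pH 7.0, for totals of about 72 and 94 mM. FtsZ hydrolysis depends on potassium, so this could contribute a little to the rate difference. However, phosphate release is measured in those same buffers, so any contribution is already included in the twofold figure and leaves the prediction unchanged.

The lifetime is set by how quickly the nucleotide is spent. Each sample starts with 200 µM GTP for 11 µM protein, or about 18 turnovers per subunit. Filaments exchange subunits within seconds and persist until GTP is low and GDP has built up, so time to disassembly is approximately the usable GTP divided by the hydrolysis rate. Any extra bundling at pH 6.0 may change the LD amplitude and stretch the final decline somewhat, but its slowing of turnover is also captured in the measured rate.

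**Expect the pH 6.0 samples to last about twice as long as those at pH 7.0**, with pH 6.5 probably in between. For illustration, rates of 10 and 20 µM phosphate per minute would give roughly 20 and 10 minutes. Score each run as the time from GTP addition until LD falls to half its own plateau.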